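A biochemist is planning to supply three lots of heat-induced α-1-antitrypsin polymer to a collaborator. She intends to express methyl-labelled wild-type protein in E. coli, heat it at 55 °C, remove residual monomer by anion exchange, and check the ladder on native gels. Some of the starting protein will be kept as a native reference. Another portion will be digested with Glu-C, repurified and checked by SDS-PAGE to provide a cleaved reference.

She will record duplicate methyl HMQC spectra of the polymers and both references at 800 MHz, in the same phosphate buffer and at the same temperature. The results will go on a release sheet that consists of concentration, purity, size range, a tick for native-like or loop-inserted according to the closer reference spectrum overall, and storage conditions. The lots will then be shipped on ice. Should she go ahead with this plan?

Matching a polymer spectrum to monomer references works only if the subunits remain visible and resemble one of those references. Visibility is a reasonable worry, because chains of a 45 kDa protein tumble slowly. Methyl HMQC tolerates large particles well, however, and antitrypsin polymers are flexible strings whose subunits retain some independent motion. Shorter chains will probably contribute disproportionately, but their subunits should share the fold of longer ones, and the size range comes separately from the gels.

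The cleaved reference is also appropriate. Glu-C cuts the reactive loop, which then inserts into β-sheet A, producing widespread shift changes that polymer subunits are expected to share. Cleaved protein cannot show whether a polymer's inserted loop comes from the same molecule or a neighbour, so an overall match would be weak evidence for a particular linkage. The release sheet makes no such claim. It asks only whether the material is closer to native or loop-inserted, and a few differing peaks near the cut or the subunit junction are very unlikely to reverse that call.

Residual monomer could mislead because its sharp signals would be overrepresented, particularly if heating produced some latent protein, which is itself loop-inserted. Anion exchange addresses this, and appreciable carryover would show on the native gel. Incomplete digestion of the reference would likewise show on SDS-PAGE, while matched buffer and temperature remove the obvious sources of spurious shifts. The lack of glycans is common to all three samples and does not bias the comparison. Once formed, these polymers are very stable, so dissociation on ice is improbable, and shipping them unfrozen avoids freeze-thaw aggregation.

The measurements support the modest claims on the sheet, and she should prepare, test and ship the three lots as planned.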